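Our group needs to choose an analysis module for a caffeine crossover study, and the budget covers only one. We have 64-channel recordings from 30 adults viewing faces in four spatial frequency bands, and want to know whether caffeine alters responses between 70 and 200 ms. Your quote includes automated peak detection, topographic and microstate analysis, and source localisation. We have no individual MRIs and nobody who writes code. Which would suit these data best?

I'd choose topographic and microstate analysis. It uses all 64 channels and tests whether caffeine changes the strength, scalp distribution or timing of the response, without your having to pick electrodes or peaks. That matters because spatial frequency changes the shape of early responses, so some bands may have no clear P100 at the usual sites.

I'd run it this way:

1. Filter at 0.1 to 30 Hz, apply an average reference, and average each participant's trials by session and band.
2. Test global field power for strength and run a topographic ANOVA for distribution, with caffeine and band as within-subject factors. Use about 5,000 permutations and correct for testing across 70 to 200 ms.
3. Fit microstates to see whether caffeine shifts the onset or duration of each map.

Peak detection is better only if your hypothesis is specifically about P100 or N170 amplitude and latency, and the peaks are clear in every band. Otherwise, you can usually export mean amplitudes from basic ERP software. For either P100 measure, start with PO7 and PO8, since finely detailed faces can turn O1, Oz and O2 negative at that time. This doesn't happen in every setup, so check each band's polarity at each site. I'd skip source localisation, which would be coarse with a template head and isn't needed for your question.

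Before buying, ask us to demonstrate your two-by-four design entirely through the menus. Also look at Ragu, a free program that runs these topographic tests through a graphical interface, as it may cover your needs if you have MATLAB.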